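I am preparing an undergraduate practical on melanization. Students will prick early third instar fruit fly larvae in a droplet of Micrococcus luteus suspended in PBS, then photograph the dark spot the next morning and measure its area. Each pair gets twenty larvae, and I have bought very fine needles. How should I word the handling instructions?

A larva's contents are under pressure, so a puncture in watery liquid often lets gut and fat body spill out, even with fine needles. That would leave students fewer usable spots. Write: "Dip the rinsed larva briefly in bacteria. Cover it with mineral oil and prick it there. Rest it in the oil on ice for ten minutes, then place it on food." Bacteria clinging to the surface still reach the wound. Success rates have not been measured, so try it yourself beforehand, checking the bacterial dose, organ retention and overnight survival.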